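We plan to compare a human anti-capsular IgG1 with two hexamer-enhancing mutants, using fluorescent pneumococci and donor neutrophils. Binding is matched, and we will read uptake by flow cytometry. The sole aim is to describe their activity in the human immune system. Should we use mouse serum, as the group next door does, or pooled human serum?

Your antibodies rely on a component supplied by the host, and such comparisons can mislead when the assay takes it from one species and the conclusion concerns another. Your neighbours may have that problem: a parent IgG1 that looks feeble in human serum can work in mouse serum and protect mice, probably because the complement differs. Human serum alone can therefore oversell a mutant for mouse work.

Your conclusion concerns humans, however, so the parent's performance with human complement is exactly what you want to know. Use 2.5% pooled human serum depleted of IgG and IgM, titrate twofold from 8 µg/mL with the usual controls, and confirm the finalists in 5% normal human serum.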